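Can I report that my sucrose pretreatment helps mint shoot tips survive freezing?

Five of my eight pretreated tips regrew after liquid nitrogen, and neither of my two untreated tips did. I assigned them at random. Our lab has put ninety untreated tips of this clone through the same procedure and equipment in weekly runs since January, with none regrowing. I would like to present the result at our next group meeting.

Yes, you can. A tiny control group misleads when the claim that everything dies rests on a few subjects or on someone else's setup, because ordinary survivors then get credited to the treatment.

Your ninety recent tips settle that concern. The one-sided 95% upper limit on untreated regrowth is 1 − 0.05^(1/90), or about 3%. Even at that rate, five or more out of eight has a probability far below 0.001. Two concurrent controls were reasonable here. Present the pretreatment as improving survival, and show the treated, concurrent and historical counts separately.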